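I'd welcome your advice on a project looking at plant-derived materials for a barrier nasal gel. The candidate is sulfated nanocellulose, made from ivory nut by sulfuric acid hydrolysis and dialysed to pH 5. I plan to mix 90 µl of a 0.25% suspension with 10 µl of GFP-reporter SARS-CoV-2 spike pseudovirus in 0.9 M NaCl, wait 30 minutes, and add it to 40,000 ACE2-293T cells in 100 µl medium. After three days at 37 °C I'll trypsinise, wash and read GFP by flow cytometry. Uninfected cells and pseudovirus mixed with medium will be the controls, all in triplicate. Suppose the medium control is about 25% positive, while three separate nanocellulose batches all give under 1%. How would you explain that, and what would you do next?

Let's begin with what happens in the tube. Sulfated nanocellulose stays dispersed through charge repulsion, and our mixture contains about 90 mM NaCl, enough to screen that charge and encourage aggregation or a weak gel. The medium then adds more salt and divalent ions. Pseudovirus can be caught in that network, and spike may also bind the sulfated surface, much as it binds heparan sulfate. Either would keep virus away from cells.

Could we simply be killing the cells? They see about 0.11% nanocellulose, a material generally well tolerated at around that level, and soft flocs let nutrients diffuse through. We're also measuring the percentage of GFP-positive cells, so losing some cells wouldn't explain the result. To go from 25% to under 1%, we'd need near-total death or shutdown of expression. That is unlikely, and should be obvious from the monolayer, event counts and scatter.

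We should also consider acidity, since the control virus waits in buffered medium. Half an hour at pH 5 is unlikely to remove over 95% of infectivity, and the medium neutralises it afterwards. Salt could release more protons if the cellulose is still in its acid form, so a quick pH reading of the salted mixture is worthwhile.

Our best explanation is a real block to infection, of more than about 25-fold, most likely through trapping or adsorption of particles. That suits a barrier gel, although it doesn't establish spike specificity or virus destruction. Next we'd run a dose series with neutralised material, a matched saline control and a viability dye. We'd spin down the flocs and measure viral RNA or p24 in both fractions, and compare a VSV-G pseudotype and an unsulfated gel to distinguish general trapping from sulfate binding. Then we'd test a preformed layer on mucus-producing nasal epithelium, adding virus on top as it would arrive in use.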